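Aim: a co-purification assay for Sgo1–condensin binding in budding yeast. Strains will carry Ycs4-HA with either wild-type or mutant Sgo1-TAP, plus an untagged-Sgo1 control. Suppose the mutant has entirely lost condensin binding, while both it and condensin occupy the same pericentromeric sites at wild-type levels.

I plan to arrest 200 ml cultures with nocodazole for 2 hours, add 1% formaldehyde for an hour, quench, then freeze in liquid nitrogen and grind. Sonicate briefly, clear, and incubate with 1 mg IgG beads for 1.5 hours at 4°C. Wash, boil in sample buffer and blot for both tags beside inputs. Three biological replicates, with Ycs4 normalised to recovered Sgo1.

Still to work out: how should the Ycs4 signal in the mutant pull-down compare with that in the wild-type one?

Imagine that the inputs match, Sgo1 recovery is good and the untagged control is blank, yet the mutant still brings down Ycs4. Those controls establish that recovery depends on tagged Sgo1, but none shows what connects the two proteins.

The step they can't see is fixation followed by brief sonication. An hour in 1% formaldehyde is heavy fixation, which links proteins to DNA, histones and their other neighbours. Brief sonication will leave fragments of roughly several hundred base pairs to several kilobases, and nothing in your protocol digests them. You are effectively doing a chromatin immunoprecipitation and blotting the proteins. Any condensin on the same fragment as Sgo1 will come down, whether or not the two bind each other.

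For this to be negligible, the proteins would have to share fragments only rarely, or most recovered Ycs4 would have to come from soluble complexes. Neither is a good bet. Nocodazole arrest concentrates both at pericentromeres, and your mutant leaves both at the same sites at normal levels. Direct binding may add some signal in wild type, but the chromatin route is fully available in both strains, and normalising to Sgo1 doesn't remove it.

I therefore expect the mutant's Ycs4 signal to be close to wild type, perhaps somewhat lower, and clearly above the untagged control. You would wrongly conclude that the mutant retains condensin binding.

To distinguish them, use unfixed extracts treated with Benzonase and magnesium, and confirm that the DNA has been digested. Wild type should then retain Ycs4, provided that the complex survives washing, while the mutant falls to background. Adding nuclease after this fixation isn't enough, because protein bridges through neighbouring nucleosomes will survive. If the native complex is too labile, try brief, titrated cross-linking of the extract after digestion, or test binding with purified proteins.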